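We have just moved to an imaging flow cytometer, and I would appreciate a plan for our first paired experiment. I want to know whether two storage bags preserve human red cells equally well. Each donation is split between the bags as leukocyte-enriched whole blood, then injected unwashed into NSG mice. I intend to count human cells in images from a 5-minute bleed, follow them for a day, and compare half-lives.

Change the product first, and compare the bags using leukoreduced packed red cells. Human cells are partly sequestered within minutes, so your whole blood baseline would fall in a trough. You would probably see no dip, just a climb above 100% for 2–4 hours as cells apparently return. That would obscure clearance on any instrument.

1. Give weight-matched mice about one billion cells in 200 µl. Keep doses equal, because clearance appears saturable and smaller doses disappear faster.
2. Mix about 20 µl of washed fluorescent mouse red cells into each dose. Check in your images that they really glow, since some GFP strains label only nucleated cells.
3. Count human and tracer cells in the mixture before injecting it.
4. Take the first bleed at one fixed time, preferably 2–3 minutes, then sample through the early hours and at 24 hours. If you retain a whole blood arm, first map its trough with closely spaced bleeds from 1 minute.
5. Compute recovery by dividing the human-to-tracer ratio in blood by that in the mixture. You need no blood volume estimate. Show raw and normalized frequencies too, remembering that a 5-minute baseline can conceal the loss of roughly a quarter to a half of the dose.
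6. Verify that the tracer is stable. If so, values above baseline point toward returning cells rather than sampling error.
7. Include diamide-damaged red cells as a positive control, expecting faster removal from about 4 hours.
8. Compare each fitted half-life with the time the data actually cross 50%. Logarithmic fits usually agree better, while linear fits can give about double the value.

Packed cells should fall without rebounding, halve in roughly 4 hours with wide variation, and be scarce after a day. These expectations have a narrow evidence base, so confirm them with your first donation.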